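# Scoring cuticular *Pseudonocardia* in fungus-farming ants

Surveys of fungus-farming ants often treat cuticular *Pseudonocardia* as inherited and stable, letting laboratory colonies or whole-ant extracts stand in for wild cuticles. But some captive *Mycetomoellerius zeteki* workers carry *Pseudonocardia* or *Amycolatopsis* on their propleural (chest) plates, while field workers show neither there. The *Pseudonocardia* evidence rests on a few workers, whereas *Amycolatopsis* turns up repeatedly. Acquisition in captivity is the likely reason, although expansion of rare or gut-resident bacteria also fits. How often and how soon this happens isn't established. Likewise, *Streptomyces*, known from captive fungus farmers, does not turn up on field workers' plates.

Whole-ant extracts are ambiguous even from the field. Nearly identical *Pseudonocardia*, which group together at 97% 16S similarity, occur in the gut or on the plates, but almost never both. Lower attines consistently carry them in the gut, with little or none on the plates. Wild *M. zeteki* can also carry them in the gut. *Acromyrmex* and *Paratrachymyrmex cornetzi* carry them abundantly on the plates.

These patterns hold in the Panama canal zone. Their extent elsewhere isn't established, so take the same precautions with other populations.

1. **Score natural associations from field-collected workers.** Include both newly emerged workers and foragers. This excludes bacteria that appear on the plates only in captivity, whatever their source.

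2. **Start by sequencing dissected plates and guts separately, with blanks and without culturing.** Dissection distinguishes the compartments, and cultures do not show natural abundance. Negative plates can miss sparse bacteria or growth elsewhere on the body.

3. **Filter published records by sampling method.** Keep those identified by sequencing from the cuticles of freshly collected field workers. Records filtered this way converge on the pattern found by direct field sampling, although some are hard to classify.

The usual approach still has a place. Panamanian leaf-cutting ants and *Sericomyrmex amabilis* lack gut *Pseudonocardia*, so the gut does not confound their whole-ant records. Native strains of Panamanian *Acromyrmex* resist replacement, making captive colonies reasonable for studying those strains, although other bacteria can join them. Do not assume that stability in another genus.

Before relying on captive ants, compare them with field-preserved workers from the same few colonies. Sequence plates, remaining cuticle and guts separately, as above.

If their *Pseudonocardia* match in sequence, location and rough relative abundance, use those captive colonies as a proxy for its presence and location. If they differ, or you cannot check, score the association from field ants.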